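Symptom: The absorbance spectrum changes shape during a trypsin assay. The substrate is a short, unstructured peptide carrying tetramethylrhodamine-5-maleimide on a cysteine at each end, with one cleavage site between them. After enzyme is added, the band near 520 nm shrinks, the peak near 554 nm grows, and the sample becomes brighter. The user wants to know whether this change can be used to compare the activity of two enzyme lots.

Use the loss of the 520 nm band as your measure of cleavage. That band comes from H-dimers, which are dark, face-to-face pairs of rhodamines, and here it falls because the dyes are parting.

This reading can fail when dyes on very short tethers sit in a rigid protein bundle. They may be close yet unable to align, so loosening the bundle can increase stacking, and separation must then be judged from fluorescence anisotropy. Your substrate is unstructured, however. Its dyes can already turn to face each other, and cleavage releases them onto fragments that diffuse apart. The ordinary analysis applies.

Record A520 for uncut substrate and for a complete digest at the same concentration. At each time, calculate the fraction cleaved as (Auncut − At)/(Auncut − Adigest). Multiply by the starting substrate concentration, and take the slope over roughly the first tenth of the reaction. Compare the lots at equal enzyme mass, with the same buffer and temperature. Include an enzyme-free cuvette to reveal drift or loss of peptide to the walls.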